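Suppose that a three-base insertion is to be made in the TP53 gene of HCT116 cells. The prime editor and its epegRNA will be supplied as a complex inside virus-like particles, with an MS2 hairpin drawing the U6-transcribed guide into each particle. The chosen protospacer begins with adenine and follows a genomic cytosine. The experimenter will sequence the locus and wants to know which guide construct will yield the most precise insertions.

The spacer should ordinarily consist of the 20 nucleotides immediately upstream of the PAM and nothing more. Because U6 favours starting on guanine, it is customary to add one, which here would create a mismatched twenty-first base. With particle delivery, that addition lowers editing approximately three- to fivefold at some targets, an estimate drawn from very few sites. At affected targets the native spacer performs better even when it begins with adenine or thymine. The mechanism remains unsettled.

Since loci differ, three constructs are compared: the native spacer, a spacer of equal length with guanine substituted at position one, and the extended spacer. Each is checked for unintended guanines supplied by the vector, overhang or design program. Particles are produced and concentrated in parallel, then applied at matched volumes in a replicated dose series. DNA is collected after 72 hours, and correct insertions without other indels are counted as a fraction of aligned reads at doses short of saturation.

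The experimenter should adopt the better 20-nucleotide construct, retaining the extension only if its lead exceeds the variation among replicates.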